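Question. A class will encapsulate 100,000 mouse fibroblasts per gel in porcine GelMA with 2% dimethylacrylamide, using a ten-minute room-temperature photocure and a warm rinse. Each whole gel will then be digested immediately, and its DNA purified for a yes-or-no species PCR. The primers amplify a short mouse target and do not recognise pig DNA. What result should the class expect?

Model answer. DNA carried in with the gelatine is an obvious concern, but these primers cannot report it. Less obviously, the cells are warmed inside a material that has set without fully reacting. Residual dimethylacrylamide is much more toxic warm, probably through faster uptake, which is why such gels are cured and washed at 4 °C for culture.

Many cells may indeed be fatally injured here. To mislead the class, however, that injury would have to affect what is measured. Dying cells remain trapped with their DNA, extraction follows at once, and the assay needs only a little template from cells in any state of health. The class should expect a mouse-positive band and use the procedure as written.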